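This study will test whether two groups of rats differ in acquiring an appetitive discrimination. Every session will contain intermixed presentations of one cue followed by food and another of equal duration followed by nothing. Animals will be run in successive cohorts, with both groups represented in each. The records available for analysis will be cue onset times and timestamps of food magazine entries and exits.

**Outcomes.** Identically trained rats may discriminate by staying longer, entering more often or approaching sooner, and the most sensitive measure varies with cohort and training stage. Because duration alone can miss learning, we will report all three alongside an individually fitted composite.

**Scoring.** Each trial will yield entry count, percentage time inside, and cue duration minus first-entry latency. Inactive trials will score zero, and occupancy at onset will count as immediate arrival. Within each rat, we will pool cues and sessions, z-score each measure, and fit a principal component analysis without cue labels. The composite will be the first component score (PC1), oriented toward approach.

**Inference.** Means by rat, cue and session will enter mixed ANOVAs testing group × cue and group × cue × session. Overall responding will be compared on raw measures. Nonlearner status will require agreement across all outcomes.

**Limits.** Support comes from one laboratory, false-positive rates are untested, and individual weights make scores imperfectly comparable. We will check each rat's loadings and PC1 curves against its raw data.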